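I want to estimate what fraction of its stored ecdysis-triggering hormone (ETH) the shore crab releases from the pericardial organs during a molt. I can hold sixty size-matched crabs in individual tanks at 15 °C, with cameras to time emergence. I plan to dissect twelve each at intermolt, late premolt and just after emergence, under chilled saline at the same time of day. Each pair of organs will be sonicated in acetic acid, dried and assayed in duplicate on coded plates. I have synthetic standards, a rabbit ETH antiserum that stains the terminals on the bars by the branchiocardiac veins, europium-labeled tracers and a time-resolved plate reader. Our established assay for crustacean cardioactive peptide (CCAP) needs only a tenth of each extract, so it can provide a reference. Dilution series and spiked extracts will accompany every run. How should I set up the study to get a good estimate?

My estimate will be one minus the ratio of ETH content just after emergence to content in late premolt, so anything I leave in the crab after the molt will count as released hormone. Intermolt tells me about stockpiling but is the wrong baseline. Matrix interference worries me little, because the dilution series and spikes should expose it, and coded plates and fixed timing cover reading bias and daily rhythms. Resynthesis could hide some release, though prompt dissection should keep that small.

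The dissection itself is less secure. Lifting out the pericardial organs works for CCAP because its terminals are spread widely along the trunks, so a ragged end hardly matters. My ETH staining is on the bars by the branchiocardiac veins, about where I would cut the organ free. I could recover a convincing organ with nearly all its CCAP and still leave much of the ETH behind. If soft, swollen postmolt tissue tears differently, that loss would be stage dependent and could mimic release. I don't know how large it would be, but spikes added to extracts cannot detect it.

Nor would dividing by CCAP rescue me. It may not track recovery of those bars, and it is itself released heavily at ecdysis, so the ratio could erase a real ETH decline. It is useful only as separate evidence that molt-related secretion occurred.

I will keep the three groups of twelve, but take each organ with its complete bars and a fixed margin of tissue around the vein openings. First I will try that cut on about three spare premolt and three freshly molted crabs, staining the tissue left behind and widening the margin if terminals remain. I will then report net fractional depletion from ETH per organ pair, with a bootstrap interval across crabs and CCAP shown alongside, without normalizing to it.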